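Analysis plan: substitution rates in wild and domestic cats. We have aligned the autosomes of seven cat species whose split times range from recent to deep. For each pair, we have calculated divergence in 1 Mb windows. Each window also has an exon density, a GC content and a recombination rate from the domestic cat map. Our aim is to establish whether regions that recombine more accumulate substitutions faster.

We will analyse each chromosome both whole and restricted to its middle half. Highly recombining, rapidly diverging ends can make the overall relationship positive even when the interior relationship is negative. Evidence for this reversal is mixed, so we will test every chromosome.

After checking that recombination and gene positions are broadly conserved, we will plot divergence along chromosomes at increasing split times, T. We will trim only where the rapid divergence is terminal, varying the cutoff around the upturn to check the sign.

For both window sets, we will plot each pair's divergence–recombination covariance against T. The slope estimates twice the covariance of substitution rate with recombination. Correlation is unsuitable because its denominator grows with time. Intervals will come from resampling identical genomic blocks across pairs, since pairs spanning one node are nearly duplicates.

We will report both results. A negative, declining interior covariance will be read as consistent with purifying selection, provided exon density and GC content do not explain it and its change far exceeds present-day diversity–recombination covariances. Mutation rate variation will remain an alternative.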